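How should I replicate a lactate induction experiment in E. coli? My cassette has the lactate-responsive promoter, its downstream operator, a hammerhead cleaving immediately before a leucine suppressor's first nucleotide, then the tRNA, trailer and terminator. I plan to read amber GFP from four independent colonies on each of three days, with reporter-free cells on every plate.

Autofluorescence is the common concern with suppression reporters, but your reporter-free cells let you subtract it. The other question before investing three days is whether regulatory sequence ends up attached to an RNA that needs exact ends, since host trimming can't be assumed. Left on this tRNA, the operator abolishes activity, and replicates would merely measure background.

However, your hammerhead cuts precisely at the tRNA boundary and takes the operator away with it. That is the arrangement known to restore activity with this promoter and suppressor, so proceed as planned. Split each colony's culture into induced and uninduced wells, calculate background-corrected fluorescence per optical density, and take one ratio per culture. Report the spread of those ratios, treating day as a block.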